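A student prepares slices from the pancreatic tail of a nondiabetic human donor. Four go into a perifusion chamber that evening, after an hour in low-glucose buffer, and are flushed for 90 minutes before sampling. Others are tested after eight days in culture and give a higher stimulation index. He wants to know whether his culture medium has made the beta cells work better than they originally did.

**1. Do his data show that the medium improved function?**

They do not. Glucose-stimulated secretion dips temporarily after cutting, and his two and a half hours in buffer probably left it low. Simple recovery could explain the rise, and could even conceal a decline between days one and eight.

**2. How should he establish the next donor's baseline?**

He should first let the slices recover for roughly 24 hours with ample oxygen, using coated perfluorocarbon-based dishes at 30 °C and replacing their protease-inhibitor medium every 8–12 hours. After his normal washes, he should perifuse with 3 mM, 16.7 mM and 3 mM glucose, followed by 30 mM KCl. Each fraction's insulin divided by the basal mean gives the index. The area under that curve is the reference for the same donor's day-eight run.

**3. What remains uncertain, and what can he check?**

The supporting evidence is slight, and neither the ideal delay nor a numerical correction is known. He can estimate the effect himself by assigning alternate slices to immediate and rested perifusion.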